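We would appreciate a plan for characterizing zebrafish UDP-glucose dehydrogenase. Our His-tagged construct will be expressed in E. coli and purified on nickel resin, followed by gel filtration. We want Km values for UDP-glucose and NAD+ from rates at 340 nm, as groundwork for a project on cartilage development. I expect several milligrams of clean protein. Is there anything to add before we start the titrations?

Check for bound nucleotide first. The human enzyme from E. coli retains the inhibitor UDP-4-keto-xylose even after gel filtration, giving a lag and inflated apparent Km values despite a clean gel. Bench experience suggests that nematode and lamprey versions carry it too, so yours deserves a look.

1. Scan imidazole-free protein at about 7 mg/mL in a short-path cuvette. Boil for one minute, cool, centrifuge and scan the supernatant for a nucleotide peak near 260 nm.
2. Look for a lag at 340 nm, ideally by stopped flow, with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C.
3. If nucleotide appears, try washing column-bound protein with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak passes. Elute, dialyze and repeat both checks. This works for human enzyme on TALON, so confirm that it suits your nickel resin and that your protein tolerates pH 9.2.

A lag without nucleotide points to another cause. Keep your ordinary purification if you find neither.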